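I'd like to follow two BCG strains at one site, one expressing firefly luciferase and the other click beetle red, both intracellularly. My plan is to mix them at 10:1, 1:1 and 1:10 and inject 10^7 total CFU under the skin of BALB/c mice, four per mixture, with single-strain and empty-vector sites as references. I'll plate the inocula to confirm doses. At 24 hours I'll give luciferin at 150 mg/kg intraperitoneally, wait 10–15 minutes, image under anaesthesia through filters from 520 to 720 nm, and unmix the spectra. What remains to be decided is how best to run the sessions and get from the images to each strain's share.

Competition for luciferin can be sized first. A 20 g mouse receives 3 mg, about 10 µmol. At a rough local concentration of 10–100 µM, a 50 µl site holds 0.5–5 nmol. Even 10^7 bacteria with 10^4 enzymes each, turning over once every ten seconds, would consume only about 10 pmol in ten minutes, against a continually replenished supply. Each enzyme also occupies separate cells with their own ATP, so interference should be negligible.

Timing matters more. Eleven filters at 30–60 seconds each take roughly 5–10 minutes, during which substrate levels can drift and tilt the spectrum. Spectral overlap also matters, because firefly emission reddens at body temperature: misassigning a few percent of the major signal appreciably changes a 9% minor share. Both are manageable with the planned references.

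The plan should work. Keep mice warm, standardise injection depth and position, and use an initial time course to confirm the plateau. Acquire filters in a fixed order, without saturation, between two open-filter images, correcting for drift if these differ by more than about 10%. Subtract empty-vector background in each band, then fit each site as a non-negative sum of the two single-strain spectra measured in vivo. Divide each fitted flux by that strain's flux per plated CFU at its reference sites, and express each result as a fraction of their sum. Shares should track the plated mixtures, near 91%, 50% and 9%, with the minor strain least precise. Unmixing the single-strain sites gives the detection floor.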